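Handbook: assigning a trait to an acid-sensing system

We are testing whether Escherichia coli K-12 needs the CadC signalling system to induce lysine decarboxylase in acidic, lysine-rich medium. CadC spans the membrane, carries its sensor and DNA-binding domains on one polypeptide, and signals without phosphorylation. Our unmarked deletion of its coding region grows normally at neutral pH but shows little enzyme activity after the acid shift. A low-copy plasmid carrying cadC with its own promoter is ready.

The sensor and regulator are one protein, so this deletion removes both functions together. With a separate kinase and response regulator, deleting either leaves a partner that may cause a defect through stray phosphorylation, and you need a double deletion to judge the system. CadC leaves no such phosphotransfer partner, so use the standard knockout and rescue.

1. Introduce the cadC plasmid into the mutant. Expression close to the native level avoids effects from excess activator.

2. Give the parent and mutant the empty plasmid, so that selection and plasmid burden are matched.

3. Shift independent cultures of all three strains into the same inducing medium together, because induction depends on pH and lysine.

4. Measure activity per unit of total protein and report differences with confidence intervals. This keeps lower biomass from being mistaken for weaker induction.

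5. If the mutant is defective and the plasmid restores activity, conclude that normal induction requires CadC under these conditions. Rescue argues against an unrelated mutation or disruption of a neighbouring gene.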